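Five genes of a bacterial pathway for converting bile acids can all appear in stool from someone with short bowel syndrome while its products are nearly absent. Bacteria lacking the pathway probably supply similar genes. Agreement among the five adds little, and the more specific baiE is a better guide. In general, criteria that serve in a healthy system can admit the wrong members in a disturbed one.

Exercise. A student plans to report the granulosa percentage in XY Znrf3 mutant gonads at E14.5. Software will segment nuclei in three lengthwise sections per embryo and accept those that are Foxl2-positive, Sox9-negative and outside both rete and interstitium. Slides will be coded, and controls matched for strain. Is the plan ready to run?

Solution. Several criteria are being combined in an abnormal organ, but stacking them helps only if unwanted cells fail at least one. Like the five genes, all of these can be satisfied by something else. Supporting-like cells expand in this mutant, acquire Foxl2 and appear to extend beyond the rete. The student would count them as granulosa cells and conclude that differentiation had gone further than it has.

The plan needs a Pax8 co-stain. Its threshold should come from negative-control background, because removing only bright nuclei would retain the Foxl2-rich, Pax8-low cells. The student should calculate the percentage of gonadal somatic cells twice, with and without double positives. The gap indicates ambiguity and does not give strict bounds, since neither Pax8 nor any other known marker separates the types cleanly. Both figures remain provisional without single-cell RNA sequencing of individual gonads alongside stage-matched XX and XY controls.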